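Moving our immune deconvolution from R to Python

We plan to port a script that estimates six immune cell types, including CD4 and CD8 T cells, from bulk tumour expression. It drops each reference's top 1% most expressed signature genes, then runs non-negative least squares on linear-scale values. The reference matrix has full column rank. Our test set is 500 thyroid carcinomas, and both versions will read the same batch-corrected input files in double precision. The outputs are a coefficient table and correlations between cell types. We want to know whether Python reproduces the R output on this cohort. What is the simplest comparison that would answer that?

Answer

How simple the test can be depends on whether two correct implementations could legitimately return different numbers. With non-negative least squares, that can happen when several coefficient vectors fit equally well. Your reference has full column rank, though, making the solution unique, and removing 1% of the signature genes is very unlikely to change that with only six columns. There is no random seed or local minimum to accommodate.

CD4 and CD8 profiles are similar, so their estimates can trade off against each other. That matters for biological interpretation, because measurement noise can move signal between them. Here both programs see identical noise, and their arithmetic differs only by double-precision rounding. Ordinary similarity between T cell signatures won't amplify that into anything visible. Batch correction drops out for a related reason, since it happened upstream of the shared files.

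The filter is where the languages could plausibly diverge, through percentile definitions or ties at the cutoff. R and NumPy use the same default quantile interpolation, however, and if your port retained different genes in a way that mattered, the coefficients would reveal it. A separate audit of gene lists would only help with debugging after a mismatch.

As for the correlations, they are too forgiving to serve as the test, because rescaled coefficients can give an identical correlation matrix. They are calculated from the coefficient table, so that table carries the stronger evidence, and including the fifteen pairwise values in the same comparison covers the last step of the script.

Run both versions once on all 500 tumours, align the outputs by sample and cell type, and take the largest absolute difference in each table. Accept the port if the coefficients agree to within about 1e-8 of the largest coefficient and the correlations to within about 1e-8. I'd be very surprised if a faithful translation missed that tolerance, and passing it establishes that Python reproduces R on this cohort.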